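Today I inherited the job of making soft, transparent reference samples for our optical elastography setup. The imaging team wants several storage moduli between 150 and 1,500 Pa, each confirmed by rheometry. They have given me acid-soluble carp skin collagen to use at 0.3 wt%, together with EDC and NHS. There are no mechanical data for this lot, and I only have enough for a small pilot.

My nearest starting point is the recipe for tilapia collagen. It rests on one lab's material and may not transfer to carp, so I'll borrow the design and measure my own curve.

The ratio comes first. I would normally reach for NHS:EDC at 0.5, but with tilapia that sacrifices linearity, and I need to interpolate from very few samples. I'll hold it at 0.1. Dropping NHS entirely would probably cost half the stiffness or more.

A doubling series from 2 mM would waste collagen, because even 10 mM EDC is unlikely to set stably. I'll cast 22, 50 and 100 mM with 2.2, 5 and 10 mM NHS. For tilapia, that covers roughly my whole range, and higher doses level off without softening.

I won't neutralize, since fibrils scatter light. I'll mix cold with matched salt, allow a night at 25 °C, wash in PBS, and measure at 24 hours, using our imaging temperature. If the samples are clear and storage exceeds loss modulus throughout the sweep, I'll interpolate between adjacent doses. If the softest one thins, I'll raise its EDC and NHS together.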